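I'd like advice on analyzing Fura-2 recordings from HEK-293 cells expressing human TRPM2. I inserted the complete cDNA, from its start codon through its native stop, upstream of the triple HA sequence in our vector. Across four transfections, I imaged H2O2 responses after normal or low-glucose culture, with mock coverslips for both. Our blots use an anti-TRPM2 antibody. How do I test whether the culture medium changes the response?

Treat each transfection as one replicate, since cells on a coverslip are not independent. Calculate each cell's peak minus baseline in background-corrected 340/380 ratio, average by condition and subtract the matching mock mean. Compare the four pairs with a paired test.

Triple HA matters when fused to human TRPM2's C-terminus, where it nearly silences peroxide responses and cuts ADP-ribose currents despite surface expression. Stopping translation right after one copy largely corrects that. Your insert retains its native stop, so the channel is untagged and you can analyze these recordings as they are.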